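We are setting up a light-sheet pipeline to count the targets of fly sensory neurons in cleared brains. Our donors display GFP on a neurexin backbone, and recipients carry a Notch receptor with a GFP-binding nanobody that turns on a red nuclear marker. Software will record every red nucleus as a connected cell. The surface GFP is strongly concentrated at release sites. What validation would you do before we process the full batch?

Verify that known non-partners stay dark. Neurexin-targeted ligands can label unconnected neurons despite enrichment at release sites, probably through nonsynaptic contact, and your software would count them all. Build synaptobrevin and syndecan versions too, as these anchors give glomerulus-specific tracing with CD19. Express each in one olfactory receptor neuron class, with receptor in projection neurons and a membrane reporter to reveal dendrites. Reject any that labels uniglomerular neurons of other glomeruli above driverless background. Reports from different groups are mixed, so check every version with your own ligand and receptor pair.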